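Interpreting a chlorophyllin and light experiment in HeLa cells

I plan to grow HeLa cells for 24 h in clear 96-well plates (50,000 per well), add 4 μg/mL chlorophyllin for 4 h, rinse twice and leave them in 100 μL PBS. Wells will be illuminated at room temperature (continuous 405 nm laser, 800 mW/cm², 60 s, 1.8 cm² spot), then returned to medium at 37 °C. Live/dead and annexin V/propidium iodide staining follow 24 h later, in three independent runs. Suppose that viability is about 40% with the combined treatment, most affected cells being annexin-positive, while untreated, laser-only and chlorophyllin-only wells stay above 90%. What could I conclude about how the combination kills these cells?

Let's follow one cell. For four hours it takes up chlorophyllin, and then we rinse away the free dye, leaving only what is bound or inside. It sits briefly in room-temperature PBS, a mild stress that the healthy controls show it tolerates. Then it receives 48 J/cm² of violet light in one minute.

Could we be cooking it? The laser-only wells can't settle that, because they lack the absorber. About 15 J enters a 0.32 cm² well, and 100 μL of PBS needs 0.42 J per degree. Reaching the roughly 50 °C needed to kill so quickly would mean absorbing most of the beam. We added only about 0.4 μg of dye and rinsed much of it away, so a few percent absorption is a generous rough estimate. That gives about one degree of warming. Heat leaves a cell within milliseconds, so it cannot run much hotter than its bath, and we can dismiss thermal killing.

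What the cell can experience is excited dye generating reactive oxygen species beside its membranes and proteins. Back in warm medium, it has 24 hours to recover, enter apoptosis or lose membrane integrity directly. By the time we stain, we are seeing the aftermath. Annexin also enters ruptured cells and binds phosphatidylserine from inside, so we must read it together with propidium iodide. Annexin-positive, PI-negative cells support apoptosis, whereas double-positive cells could have died by either route.

We can conclude that chlorophyllin acts as a photosensitiser, with individually tolerated doses of dye and light together cutting viability to about 40% through photochemical damage, most likely oxidative. The staining is consistent with apoptosis to the extent that the annexin-positive cells exclude PI. To name the chemistry and death pathway firmly, we would add scavenger rescue and an earlier caspase measurement.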